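When is a buffer more than a backdrop? Ask someone putting DNA into Ilyonectria fungi stripped of their walls. The cells need concentrated sugar for support, yet sorbitol can give almost no transformants where mannitol succeeds. We don't know why.

Or ask someone staining plant cell walls. High salt suits some antibodies but makes others label faintly, probably by weakening their binding. In each case, the result partly reports on a bulk ingredient that nobody meant to study.

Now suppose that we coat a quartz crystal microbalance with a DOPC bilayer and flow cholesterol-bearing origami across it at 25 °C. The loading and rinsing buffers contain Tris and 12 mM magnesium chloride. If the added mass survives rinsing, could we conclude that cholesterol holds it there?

Our bulk ingredient is magnesium, and here the error would run upward. In vesicle gel shifts it can bridge DNA to lipid, although laboratories disagree about how much. On this sensor that remains a suspicion, but we might credit cholesterol with an ion's work. So check anchor-free origami too.

For a gel shift, you remove magnesium from sample, vesicles, chilled gel and running buffer, because added sodium disperses in the wells. Our rinse corresponds to that running buffer. Exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, verify folding by microscopy, and use that magnesium-free solution for equilibration, loading and rinsing. If cholesterol is responsible, only anchored origami should stay.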